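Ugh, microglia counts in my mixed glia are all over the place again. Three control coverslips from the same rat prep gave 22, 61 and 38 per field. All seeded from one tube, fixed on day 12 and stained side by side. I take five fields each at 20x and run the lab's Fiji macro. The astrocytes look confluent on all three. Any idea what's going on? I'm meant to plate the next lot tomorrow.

My bet is sampling, since microglia grow in patches and five 20x fields can easily mislead.

1. Compare fields within each coverslip. If they swing widely, count 15 to 20 preset positions or tile the coverslip.
2. Overlay the macro's masks and hand-count a few images. If they disagree, adjust the threshold and count marker-positive nuclei to separate clumps. If your stain is isolectin B4, check a spare coverslip with Iba1, since the lectin can leave ramified microglia lost in the astrocyte background.
3. If larger, verified counts still differ, suspect uneven seeding or microglia washing off, which confluent astrocytes won't reveal. Wash gently and compare phase images before and after fixation.

Go ahead and plate tomorrow. Remix the tube every few wells, press down floating coverslips, and leave the plate level for 15 minutes before incubating. Add an extra coverslip or two per condition and average them within each prep.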